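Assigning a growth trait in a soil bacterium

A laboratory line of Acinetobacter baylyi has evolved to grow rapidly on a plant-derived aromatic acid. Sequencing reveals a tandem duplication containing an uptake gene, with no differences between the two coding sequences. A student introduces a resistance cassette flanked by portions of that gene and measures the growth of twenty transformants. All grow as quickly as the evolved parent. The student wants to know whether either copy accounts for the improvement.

The usual reading is that twenty transformants must include knockouts of each copy, so neither matters alone. Its flaw is the assumption of equal recovery. Every insertion may lie in one copy while the other sustains growth. The following procedure separates these possibilities.

1. Examine the upstream regions. The first copy normally retains its ancestral context. At the junction preceding the second, look for a strongly transcribed gene pointing toward it with no terminator between them.

2. Measure transcript against the single-copy ancestor. Dosage predicts roughly a doubling, so a hundredfold rise warns that the copies may behave differently.

3. Map all insertions. Use a primer beyond the cassette site together with a primer outside the duplication for the first copy, or a junction-spanning primer for the second. The cassette changes the corresponding product's size. Verify that both repeats remain.

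4. Count each class among about twelve independently derived clones. When one is absent from n clones, the 95% upper limit on its share is 1 − 0.05^(1/n), or 22% for twelve. At a true share q, a 95% chance of recovery requires ln(0.05)/ln(1 − q) clones, which is 299 at 1%. The share may also be zero.

5. Compare both mutants directly if available. Otherwise, consider a homology arm specific to the missing copy's position. This remedy is plausible but unproven, so map its products too.

6. Assay reporters with no promoter, the native promoter, and the junction plus that promoter. Monitor growth, because reporter burden can distort the comparison.

Unchanged growth shows only that the disrupted copy is dispensable at the assay's resolution. Excess transcript and a stronger junction reporter implicate the second copy, but necessity requires its knockout. Evidence on how often recovery is skewed is thin, and the cause is unsettled. A missing mutant demonstrates neither lethality nor that high expression prevents disruption.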